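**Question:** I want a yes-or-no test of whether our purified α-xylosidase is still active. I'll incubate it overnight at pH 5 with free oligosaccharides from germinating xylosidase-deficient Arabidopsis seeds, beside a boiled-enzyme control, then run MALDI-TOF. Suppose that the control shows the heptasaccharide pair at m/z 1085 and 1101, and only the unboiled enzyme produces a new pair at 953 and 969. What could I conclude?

**Best answer:** Pairs like these raise the possibility of two compounds hiding under one peak, which matters whenever a conclusion depends on which is there. Sugars from these seeds can be substantially oxidized, so 1101 could be an oxidized sodium adduct as well as an unmodified potassium adduct. Someone measuring each form would need negative-mode LC-MS/MS, where oxidation keeps its 15.995 Da shift and turns a 120 Da loss into 136.

Your conclusion, though, rests on the drop of 132 Da, the mass of one xylose residue. That difference is the same with either metal, and with or without extra oxygen at the reducing end. The boiled control ties it to working enzyme. Run the test as planned, and if the new pair appears, conclude that your preparation is active.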